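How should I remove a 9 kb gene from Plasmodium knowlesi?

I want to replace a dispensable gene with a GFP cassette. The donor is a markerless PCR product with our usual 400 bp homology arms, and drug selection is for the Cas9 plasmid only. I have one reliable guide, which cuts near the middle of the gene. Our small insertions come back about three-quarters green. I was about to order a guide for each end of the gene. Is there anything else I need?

Lengthen both arms to at least 800 bp, and try your existing guide before ordering others.

Each arm will sit about 4.5 kb from the cut. At that distance, plan on roughly one edited parasite in seven with 400 bp arms, but about half with 800 bp arms. Your small insertions would not reveal this difference, because both lengths work well beside a cut.

One guide is usually a reasonable start because editing declines only gradually with distance. The likely reason is that Plasmodium lacks canonical end joining, so cut parasites generally use the donor or die.

Keep the PCR donor to about 6 kb or less, and allow two to three weeks to reach 1% parasitaemia. Then measure the green fraction, p, and screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of a positive. Around 8-12 should leave spares. Confirm both junctions and loss of the gene.

These estimates rest on little evidence and may be lower if the deletion slows growth, so let your own count decide.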